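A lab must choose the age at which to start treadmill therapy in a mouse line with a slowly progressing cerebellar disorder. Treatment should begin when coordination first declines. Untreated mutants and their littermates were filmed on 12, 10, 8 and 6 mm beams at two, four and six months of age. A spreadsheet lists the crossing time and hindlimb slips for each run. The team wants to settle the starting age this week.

**1. Most people would pick the age when times first diverge. What could go wrong?**

Therapy could start late, because impaired mice sometimes crawl as quickly as healthy mice walk.

**2. What should come first?**

Blind to genotype, label every run walk, crawl (belly dragging or sides clasped) or fail. Divide each mouse's walks by all its attempts.

**3. Which comparison dates the onset?**

Compare walking success, times and slips at every age and diameter, since only intermediate beams, or only the narrowest, may separate genotypes. Labs' findings vary, so check crawling against walking speed on one beam.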